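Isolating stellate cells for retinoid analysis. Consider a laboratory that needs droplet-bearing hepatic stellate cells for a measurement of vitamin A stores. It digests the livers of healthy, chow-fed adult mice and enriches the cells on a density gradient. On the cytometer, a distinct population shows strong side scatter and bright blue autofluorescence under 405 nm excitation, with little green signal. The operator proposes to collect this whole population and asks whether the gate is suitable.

Among the green-autofluorescent, hypertrophied stellate cells of fatty, fibrotic liver, those that scatter most strongly tend to emerge from a sorter opaque and without distinct droplets. Because they still fluoresce, a purity check misses the problem. Such preparations call for a ceiling on linear side scatter and collection of the medium band.

The mice in this example are healthy and chow-fed, and their cells fluoresce blue with little green. These are quiescent stellate cells, so the hypertrophied population for which the ceiling is intended is absent. Strong scatter is an ordinary consequence of their droplets, and trimming it away could discard the very cells the laboratory wants.

The proposed gate is therefore suitable. Exclude debris on forward and side scatter, remove doublets, and collect the blue-bright population under 405 nm excitation. Do not require green fluorescence or restrict collection to a medium scatter band. Reanalyze a small aliquot for purity and look at it under the microscope, as after any sort. Then count the cells and proceed with the vitamin A measurement, shielding the samples from light.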